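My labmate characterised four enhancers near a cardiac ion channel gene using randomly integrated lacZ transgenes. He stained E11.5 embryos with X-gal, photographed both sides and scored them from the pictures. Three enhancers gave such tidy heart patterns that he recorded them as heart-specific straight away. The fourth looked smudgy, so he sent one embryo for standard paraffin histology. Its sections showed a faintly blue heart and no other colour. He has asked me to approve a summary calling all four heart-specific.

The reproducible heart staining supports cardiac activity, but none of the four has been shown to be inactive in liver.

The main weakness is that he sectioned only the doubtful case. Tidy embryos can also carry liver stain, probably obscured by the organ's blood colour and its position immediately under the heart. The second weakness is that standard paraffin processing usually includes xylene, which can dissolve X-gal product. The faint heart makes that blank liver particularly hard to trust.

I would ask for the following revision.

1. He should rescore the photographed embryos with a separate, provisional liver entry, then select specimens from all four enhancers. A panel this small needs no ranking by liver accessibility.

2. The histology request should explicitly forbid xylene during embedding and preferably during dewaxing and mounting. Fixed embryos go from 70% ethanol into 80%, 95% and three rounds of 100%, followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, spending 20 minutes in each.

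3. He needs 5 µm sections spanning heart and liver, viewed without counterstain in bright field and with haematoxylin and eosin for tissue identity.

4. Before reading the liver, he should confirm against his photographs that the original staining persisted. He should then look for blue within liver cells on at least two sections, including the dark, round sinusoidal erythroblasts, with a nontransgenic embryo alongside.

5. Any new domain calls for more sectioning, since random integration conventionally requires three concordant independent embryos.

6. The summary should list positive/scorable numbers and the type of examination. Negative livers that remain uncut should read "not detected in whole mount".

His conclusion may survive. Evidence for missed liver activity is limited to selected cases and gives no general rate, so only properly preserved sections can settle it for these enhancers.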